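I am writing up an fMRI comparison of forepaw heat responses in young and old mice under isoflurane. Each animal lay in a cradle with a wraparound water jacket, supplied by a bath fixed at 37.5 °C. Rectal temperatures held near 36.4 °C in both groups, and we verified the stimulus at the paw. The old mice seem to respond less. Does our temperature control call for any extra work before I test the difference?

No, you can proceed with the ordinary comparison. Warming becomes a possible confound when the water is turned up until a small contact patch supports the whole mouse, taking that skin past the nociceptor threshold of roughly 40–42 °C. Your bath stayed at 37.5 °C, and a jacket cannot run hotter than the water feeding it. Estimate each animal's response in your predefined regions, compare the ages with mouse as the unit, and give the difference with its confidence interval. Report the bath and rectal temperatures as usual.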